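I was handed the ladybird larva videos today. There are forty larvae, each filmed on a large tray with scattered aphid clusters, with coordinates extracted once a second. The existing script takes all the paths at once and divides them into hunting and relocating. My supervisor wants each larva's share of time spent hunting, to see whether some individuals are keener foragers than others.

I should fit a pooled hidden Markov model with focused search, broad search and transit alongside the two-state version. A larva making wide loops around a cluster could currently be scored as relocating, so I might mistake its style for low effort. That error would differ among larvae, which rules out a blanket adjustment, and individual fits would still allow only one search scale.

I'll overlay both labellings on the paths, keeping three states if the loops separate coherently from straight runs. Then I'll see whether the ranking by total search holds, remembering that searching doesn't prove eating.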